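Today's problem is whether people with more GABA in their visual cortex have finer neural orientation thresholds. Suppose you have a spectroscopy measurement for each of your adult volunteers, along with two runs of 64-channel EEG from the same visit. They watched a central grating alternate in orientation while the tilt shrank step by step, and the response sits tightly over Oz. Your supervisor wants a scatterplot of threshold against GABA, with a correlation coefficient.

That correlation depends on how reliably you measure each person, because noisy thresholds pull it toward zero. And reliability can depend on your reference.

You may want the whole-head average because it preserves amplitude. But a threshold marks where the response disappears into noise, and that reference also preserves the posterior background. So mend any bad channels and subtract the mean of Oz, O1, O2, POz and Iz throughout. Have we just subtracted Oz from itself? Only a fifth of it. What remains is 0.8 times the difference between Oz and its neighbors' mean, roughly a Laplacian. Shared noise largely cancels, while a sharp peak partly survives.

Now average trials within steps, Fourier transform, and z-score the response amplitude against nearby frequency bins. Use the single electrode scoring best across the larger tilts. Heading toward smaller tilts, mark the last nonsignificant step for which at least three of the previous four exceed 2.33.

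Before looking at GABA, compare run-to-run intraclass correlations under each reference, since a gain is not guaranteed. Then draw your plot, remembering that these thresholds need not track perception.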